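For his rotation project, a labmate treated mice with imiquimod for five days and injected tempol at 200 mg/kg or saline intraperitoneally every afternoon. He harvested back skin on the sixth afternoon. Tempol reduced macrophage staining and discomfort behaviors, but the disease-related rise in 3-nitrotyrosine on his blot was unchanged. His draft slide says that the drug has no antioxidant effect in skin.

The slide goes beyond what his samples can show. In imiquimod-treated skin, this signal falls within half an hour of tempol and rebounds by 24 hours, even when the disease improves. He should repeat the experiment with an added injection 30 minutes before euthanasia, scoring behavior beforehand. Saline controls need identical injection and cream timing, and staggered dosing will let him freeze every sample promptly at the same interval. Because the time course is only roughly known, he should also retain next-day groups and label each result with its collection time.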